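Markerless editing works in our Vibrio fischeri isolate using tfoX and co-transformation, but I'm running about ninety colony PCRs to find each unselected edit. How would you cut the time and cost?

Pool the colonies and screen with an edit-specific primer. Array 96 in a plate, test the eight row pools, then test the twelve members of a positive row. That takes twenty reactions, which can be 10 µL each with ordinary Taq. Include wild type and a known edit diluted twelvefold as controls.

Then raise co-transformation, since 1% leaves plenty of room. Use roughly 3 kb arms and a few micrograms of unselected donor with only 10 to 50 ng of the selected fragment, so resistant cells are likelier to have taken up both.

If point mutations are much rarer than deletions, suspect mismatch repair, which a few adjacent silent changes can help evade. For stubborn edits, insert a selectable and counterselectable cassette, then replace it.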